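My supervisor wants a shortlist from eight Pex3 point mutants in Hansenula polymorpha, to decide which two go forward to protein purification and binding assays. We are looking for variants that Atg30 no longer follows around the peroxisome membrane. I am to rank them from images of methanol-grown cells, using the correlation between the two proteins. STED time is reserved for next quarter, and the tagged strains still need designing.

The shortlist will only be as good as the r values behind it. Independent noise shrinks a correlation, so a mutant with less Atg30 could top my list without any change in where the protein goes. Even with HaloTag, which gives clean Pex3 rings, Atg30 is weak and sparse under STED in this yeast. That suffices for a general location, whereas my ranking needs intensity profiles.

Each Pex3 variant, and the wild type, will therefore carry HaloTag for STED with silicon rhodamine. Atg30 will carry GFP for simultaneous confocal recording. From circles fitted to the rings, I will take both profiles, with the GFP band twice as broad, smooth them by moving average and obtain Pearson's r per organelle.

The ranking will reflect co-distribution at confocal resolution. Atg30 intensity belongs in the same table, since a low r with barely detectable GFP would not show that the proteins are independent. I will nominate variants whose correlation drops while their Atg30 signal remains clear.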